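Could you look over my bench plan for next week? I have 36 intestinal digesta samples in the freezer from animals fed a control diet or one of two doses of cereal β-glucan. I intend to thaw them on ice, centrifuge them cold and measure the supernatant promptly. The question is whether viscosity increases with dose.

Add a heating step, because freezing and thawing can mask nearly the entire β-glucan effect, and staying cold risks a falsely flat dose response. Split every supernatant. Seal one portion, heat it at 80°C for 10 minutes, mix and cool. Measure both portions at one temperature and shear rate, and report both. Controls also thicken with heat, so compare each heated dose against heated controls. How closely this matches viscosity in the animal is unknown, so check against some fresh samples if you can.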